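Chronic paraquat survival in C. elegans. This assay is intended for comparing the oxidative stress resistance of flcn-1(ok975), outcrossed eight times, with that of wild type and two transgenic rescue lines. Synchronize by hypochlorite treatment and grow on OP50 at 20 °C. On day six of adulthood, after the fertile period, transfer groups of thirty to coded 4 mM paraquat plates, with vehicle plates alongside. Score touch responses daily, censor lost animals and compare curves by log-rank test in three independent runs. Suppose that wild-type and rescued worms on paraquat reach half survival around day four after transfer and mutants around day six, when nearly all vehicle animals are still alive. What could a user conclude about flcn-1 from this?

The comparison depends on the strains differing in how they withstand paraquat, so I would first ask whether ordinary ageing could produce the gap. The two medians fall at about days ten and twelve of adulthood, when nearly all your vehicle animals are alive. Background deaths would have to remove a substantial share of wild type to shift the median by two days, and those plates show that they don't.

A subtler version is that equal calendar age need not mean equal physiological age. If the mutants age more slowly, they could be more robust at transfer, and vehicle survival would not show it. As a rough illustration, ageing 10 to 20% more slowly would make them about a day younger on day six. For that alone to extend survival on paraquat by half, tolerance would have to fall very steeply with age. It could contribute, but is unlikely to be the whole effect. Testing young adults would be useful if you wanted to claim independence from age.

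The same plate concentration also need not give the same internal dose, since feeding and permeability affect uptake. Nothing here suggests a large feeding defect, and outcrossing plus two rescue lines makes an unrelated background difference unlikely. Any uptake difference would thus be part of the flcn-1 phenotype, affecting its mechanism while leaving the survival finding intact.

You can conclude that loss of flcn-1 increases resistance to chronic 4 mM paraquat in post-reproductive adults, extending median survival after transfer from about four days to six, and that restoring the gene reverses this. That supports flcn-1 normally limiting resistance to this oxidative stress. The assay does not identify the protective mechanism or tell you whether normal lifespan is extended.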